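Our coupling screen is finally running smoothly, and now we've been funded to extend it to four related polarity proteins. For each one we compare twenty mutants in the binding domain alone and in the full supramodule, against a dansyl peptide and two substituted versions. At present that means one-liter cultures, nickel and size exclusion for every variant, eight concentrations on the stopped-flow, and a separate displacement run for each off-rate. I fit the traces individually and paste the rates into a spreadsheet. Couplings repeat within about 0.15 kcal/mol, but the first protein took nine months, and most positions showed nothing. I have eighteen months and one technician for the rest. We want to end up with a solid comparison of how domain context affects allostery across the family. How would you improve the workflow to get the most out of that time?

I would screen every variant cheaply and save the full kinetics for positions that show something. You have 160 mutant proteins to make and half the previous time per family member, so purification is the first thing to cut.

- Order the mutants as cloned genes, choosing structurally equivalent positions across the family. Keep some that were silent in the first protein, since following only its hits would bias the comparison.
- Grow 50 to 100 mL autoinduction cultures and purify in parallel by nickel and desalting. Check folding by thermal shift, and reserve size exclusion for wild types, hits and suspect preparations.
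- Screen by displacement, since off-rates do not depend on accurate protein concentrations. First recalculate your existing couplings from off-rates alone to see whether this would have caught your hits.
- Where you need on-rates, use four well-spread concentrations with the intercept constrained by displacement. Keeping peptide in excess, if the signal allows, saves protein.
- Script a global fit that goes from raw traces to couplings, errors and residual plots.

If on-rates contributed much to your original couplings, keep the short association series for everything, or screen by plate titration if the dansyl signal is strong enough.

If your peptides are minimal motifs, repeat the hits and a few negatives in both constructs with a longer, natively extended peptide pair before crediting the neighboring domains. Coupling belongs to the whole complex, including ligand and dye, so a difference between contexts can vanish with a longer peptide of similar affinity. Try this early on your first protein, and report differences that vanish as specific to the short labeled peptide.

Spend the first two months testing the shortened protocol on about six old variants and characterizing all eight new wild-type constructs with all the peptides. That exposes poor expression, weak binding or unmeasurably fast rates before you order mutants. Allow eight months for screening and five for confirming hits and a few negatives with fresh preparations and both peptide lengths, leaving three spare.

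Run each mutant's domain and supramodule on the same day, with wild-type references and aliquots from one quantified stock of each peptide. Your 0.15 kcal/mol repeatability gives about 0.2 on a difference between contexts, so follow up differences above roughly 0.4. If time runs short, drop one substituted peptide before dropping a protein, either context or the length control.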